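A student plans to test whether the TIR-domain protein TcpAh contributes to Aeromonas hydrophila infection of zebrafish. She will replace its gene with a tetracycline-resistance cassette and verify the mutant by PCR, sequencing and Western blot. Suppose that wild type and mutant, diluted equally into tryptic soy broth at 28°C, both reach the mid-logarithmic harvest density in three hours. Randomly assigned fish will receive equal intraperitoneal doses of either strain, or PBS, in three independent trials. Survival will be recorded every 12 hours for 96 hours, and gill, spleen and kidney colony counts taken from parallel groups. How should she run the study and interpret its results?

A bacterium carrying a resistance cassette could pay a growth cost, and a slower strain might kill fewer fish whatever TcpAh does. Here, however, both strains start equally diluted and reach harvest density in three hours at a temperature that zebrafish also live at. A burden large enough to explain a substantial loss of virulence should have delayed the mutant over those several doublings. A small cost remains possible, but general slow growth is an unlikely explanation.

After harvest, each cell is pelleted, washed and left in PBS without nutrients, where it begins to slow its metabolism. Long, unequal waits could change the live dose, but both strains enter this step in the same growth phase, and a short, matched wait should affect them alike. Once injected, they meet complement, phagocytes and iron restriction, which is where a TIR protein that dampens host signalling would be expected to matter.

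The cassette could also alter transcription of neighbouring genes, which sequencing and a TcpAh blot would not reveal. Nothing given suggests this has happened, and restoring the gene is the ordinary way to confirm the attribution.

The study can proceed as planned. She should grow both inocula without tetracycline, inject promptly in alternating order, plate the suspensions to confirm the doses, and hold the groups in separate, matched tanks at about 28°C. Organs should be sampled at fixed times before many fish die, so that the counts do not represent only survivors, and plated on the same medium for both strains. Better survival and lower organ loads with the mutant, alongside healthy PBS controls, would support a contribution of TcpAh to infection, with complementation strengthening that conclusion. Similar outcomes would mean no detectable contribution at this dose by this route, which bypasses the skin and gut barriers.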